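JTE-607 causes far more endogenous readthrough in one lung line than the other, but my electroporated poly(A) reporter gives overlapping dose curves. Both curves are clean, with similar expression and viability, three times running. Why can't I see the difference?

Most likely because the reporter is on a transient plasmid, which can respond cleanly to JTE-607 yet mask real differences in processing between lines. The reason is uncertain, but cleavage is coupled to transcription, so chromatin, elongation rate or copy number may matter. Matching expression or using less plasmid is no reliable substitute for integration.

I would integrate the same reporter with piggyBac, ideally under doxycycline control, making three independent pools per line to average over insertion sites. Select for about two weeks, until an unselected, no-transposase culture loses its signal. Then induce both lines together, repeat the titration from 0.1 to 10 µM and check whether the line with more readthrough now responds more strongly.

There are three other possibilities. The lines may differ in XRN2-mediated termination or survival of the readthrough RNA, while cleavage is inhibited equally. Your site may be unrepresentative, since JTE-607's active acid inhibits CPSF73 in a sequence-dependent way. Or the readout may hide the difference, because high plasmid load strains processing, or protein accumulated over a day poorly reflects a few hours of readthrough.

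While the pools select, measure reporter and endogenous RNA in the same electroporated cells, after two to four hours of drug across your dose range. Choose three or four genes that differ clearly, and use amplicons in the gene body, across the cleavage site and several kilobases downstream. Use DNase, random priming and no-RT controls, since plasmid DNA mimics uncleaved RNA and oligo(dT) misses much readthrough. Include tenfold less plasmid and unelectroporated cells, in case electroporation itself erases the difference.

If uncleaved endogenous RNA rises equally but the downstream signal differs, the cause lies after cleavage, and your reporter is giving the right answer. A short 4-thiouridine pulse will then separate termination from decay. If endogenous cleavage differs but the integrated curves still overlap, swap in a responsive gene's poly(A) site with a few hundred bases on each side. If the transient reporter matches the endogenous difference as RNA or at low input, you can adopt those conditions.

Should none of that work, use the endogenous downstream-to-gene-body ratio as your assay.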